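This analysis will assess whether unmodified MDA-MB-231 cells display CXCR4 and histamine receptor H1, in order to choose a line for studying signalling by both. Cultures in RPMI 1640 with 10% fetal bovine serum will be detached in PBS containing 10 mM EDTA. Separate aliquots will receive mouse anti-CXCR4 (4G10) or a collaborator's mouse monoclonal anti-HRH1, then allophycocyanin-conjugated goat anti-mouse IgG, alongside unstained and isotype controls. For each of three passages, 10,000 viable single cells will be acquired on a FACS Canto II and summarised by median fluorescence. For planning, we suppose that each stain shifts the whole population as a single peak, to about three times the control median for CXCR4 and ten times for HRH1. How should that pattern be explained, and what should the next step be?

A single shifted peak indicates staining throughout the population. General stickiness is an unlikely explanation, because dead cells are excluded and the isotype controls share the secondary antibody. Isotypes cannot exclude cross-reaction with another protein, but that would have to explain essentially a whole shift to alter our choice, and both receptors are plausible in this line. The signalling experiments will also test each receptor directly. Since the antibodies differ, the threefold and tenfold shifts do not rank receptor abundance. We will therefore read the pattern as probable surface expression of both receptors on most cells, select MDA-MB-231, and measure calcium responses to CXCL12 and histamine, with and without AMD3100 and mepyramine, respectively.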